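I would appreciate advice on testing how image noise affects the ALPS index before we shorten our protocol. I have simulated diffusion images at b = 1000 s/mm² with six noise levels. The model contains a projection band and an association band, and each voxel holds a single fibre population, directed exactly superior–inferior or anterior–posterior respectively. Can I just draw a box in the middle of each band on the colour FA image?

Yes, go ahead. In real white matter, unseen left–right fibres can share those voxels and inflate the index, which is the reason for screening with an eigenvalue ratio map. You assigned one population per voxel, none of them left–right, so that cannot occur. Screening here could even reject voxels for the very noise you are studying. Draw the boxes once on the noise-free image and reuse them at every level. Calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc) over many noise realisations, then plot its bias and spread against the known value.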